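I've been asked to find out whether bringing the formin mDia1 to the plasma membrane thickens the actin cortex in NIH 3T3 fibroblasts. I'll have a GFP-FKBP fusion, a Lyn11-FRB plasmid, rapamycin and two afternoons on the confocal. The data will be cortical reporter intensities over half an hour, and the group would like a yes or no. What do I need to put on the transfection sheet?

A hasty "no" could confuse a formin that never arrived with one that does nothing. Intact actin largely blocks DAAM1 recruitment in HeLa cells, though that isn't established for my system. I'll therefore co-express mCherry-FKBP with the anchor and fusion and start with 1 µM rapamycin alone. If enough mDia1 moves, I'll keep that treatment. If nothing moves, I'll troubleshoot the drug or anchor. If only mCherry moves, I'll try 500 nM latrunculin A in that dish. Continued failure means examining tag access and other tethers, while success means using both drugs, then washing into rapamycin medium to measure regrowth.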